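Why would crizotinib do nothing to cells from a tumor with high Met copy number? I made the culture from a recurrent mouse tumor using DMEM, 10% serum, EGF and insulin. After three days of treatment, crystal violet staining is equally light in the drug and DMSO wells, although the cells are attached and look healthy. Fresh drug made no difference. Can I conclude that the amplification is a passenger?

Equally pale wells arise when neither group divides much, since the stain reflects how many cells are attached at the end. Your controls may be short of hepatocyte growth factor (HGF). Even amplified Met can require this ligand, which stroma can supply and your supplements may not replace. You cannot call it a passenger yet.

Set up four conditions: DMSO, HGF at 250 ng/mL, crizotinib at 500 nM, and the combination. Include a non-amplified line. Count at dosing and three days later, then compare doublings, log2(final/initial), between wells sharing an HGF level. If HGF starts growth and crizotinib cancels it, Met matters. Similar, substantial growth everywhere supports independence. Make sure phospho-Met responds to both agents.

Use qPCR to see whether your culture still has the tumor's amplification. If it doesn't, start over with HGF present from the moment you plate, plus a small dish without it.

This isn't universal. The evidence is modest and labs get mixed results, so let your own four conditions decide.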